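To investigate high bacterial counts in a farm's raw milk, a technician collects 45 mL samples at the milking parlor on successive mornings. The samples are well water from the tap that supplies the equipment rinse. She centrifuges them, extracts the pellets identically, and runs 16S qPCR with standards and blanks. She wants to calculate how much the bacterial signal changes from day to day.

Centrifuging first causes trouble in raw milk destined for proteinase K and DNase host depletion. There, casein clots around the cells, and adding EDTA before the spin gives severalfold more signal than treating the pellet. These samples, however, are water collected before any contact with milk. They contain no casein, so she can centrifuge and extract as usual without that pretreatment.

The ordinary calculation follows from amplification. A reaction beginning with N copies contains N(1 + E)^c after c cycles, where E is the efficiency. Every reaction crosses the threshold at approximately the same product amount, so for mornings A and B:

N_A(1 + E)^Ct_A = N_B(1 + E)^Ct_B.

Rearranging gives N_A/N_B = (1 + E)^(Ct_B − Ct_A).

She can obtain E as 10^(−1/slope) − 1 from the plot of Ct against log₁₀ standard copies. With E near 1, crossing one cycle earlier means twice the template. Provided that recovery is similar, samples stand clear of blanks, and dilutions show no inhibition, this ratio estimates the change in the water's 16S concentration.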